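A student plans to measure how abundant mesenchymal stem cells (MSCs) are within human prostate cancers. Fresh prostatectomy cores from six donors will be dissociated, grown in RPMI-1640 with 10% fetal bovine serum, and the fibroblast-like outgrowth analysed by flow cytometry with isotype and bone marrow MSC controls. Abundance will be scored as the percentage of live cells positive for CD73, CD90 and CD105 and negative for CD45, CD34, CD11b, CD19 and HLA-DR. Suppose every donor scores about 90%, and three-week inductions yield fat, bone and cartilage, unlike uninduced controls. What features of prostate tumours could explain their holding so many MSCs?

The cells were counted after being grown on plastic in serum, which is essentially the standard method for enriching MSCs. The 90% therefore describes the outgrowth, and it cannot be taken as their abundance in the tumour.

The distortion could be enormous. Prostate cancer tissue consists largely of epithelium and smooth muscle, along with fibroblasts, vessels and immune cells. Primary prostate epithelium grows poorly in this medium, and most leukocytes are lost with medium changes, while adherent stromal cells multiply. As a rough illustration, a population starting at 1% would reach about 90% after ten doublings if everything else merely persisted. Ordinary fibroblasts also commonly display CD73, CD90 and CD105 in culture. Similar scores from all six donors are what this selection would produce, whatever the starting numbers.

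The controls validate the staining, and the inductions show that the cultures contain cells able to form fat, bone and cartilage. Neither reveals how common those cells originally were, since a minority could account for the differentiation.

Tumours may recruit MSCs through chemokines and wound-like inflammation, but this result gives no evidence of an excess that needs explaining. To measure abundance, the student should stain freshly dissociated cores with the same panel, report the percentage of all live cells, and compare matched benign tissue. Colony assays on sorted cells and multiplex staining of sections would then check function and location.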